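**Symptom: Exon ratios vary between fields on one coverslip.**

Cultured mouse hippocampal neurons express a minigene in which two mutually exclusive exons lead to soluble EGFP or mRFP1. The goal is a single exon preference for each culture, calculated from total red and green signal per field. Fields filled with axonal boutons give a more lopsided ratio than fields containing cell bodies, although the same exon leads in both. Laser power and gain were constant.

The usual first response is to collect more fields and average them. That yields a number that depends on how much of each compartment was sampled, because even diffusible reporters can differ between somata and terminals. A stronger terminal preference for the dominant exon is known for one gene in fly motor neurons and needs checking in mouse cells.

1. Outline somata and boutons separately, excluding red aggregates. Compare cultures only within one compartment.
2. Transfect sister cultures with the opposite color assignment. The upstream fluorophore must have no stop codons when read out of frame, so keep EGFP and mRFP1 and avoid TagRFP-T.
3. Express every measurement as exon B signal over exon A signal. Within each compartment, the geometric mean of the two constructs' ratios is the calibrated reporter ratio.
4. Calculate log2(bouton ratio/soma ratio) per construct across independent preparations. Matching signs suggest an exon-linked shift, whereas opposite signs implicate the fluorophores.
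5. Vary the background subtraction and try sparser transfection, since dim-channel errors and stray light can bias both constructs alike.

If the difference persists, report two ratios.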